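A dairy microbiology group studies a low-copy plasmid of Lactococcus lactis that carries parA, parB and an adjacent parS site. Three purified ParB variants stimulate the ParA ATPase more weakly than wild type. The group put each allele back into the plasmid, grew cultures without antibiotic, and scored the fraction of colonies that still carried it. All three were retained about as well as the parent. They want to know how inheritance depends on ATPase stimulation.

A loss assay registers a defect only when a daughter cell receives no plasmid. Any allele that works well enough therefore looks normal, and genes expressed beside their centromere can work well enough despite substantial defects, even from a constitutive promoter. Separating such alleles requires a more demanding layout.

The measure follows from how loss accumulates. If a fraction L of carriers loses the plasmid each generation, and growth rates are equal, the carrier fraction after n generations is Fₙ = F₀(1 − L)ⁿ. Hence L = 1 − (Fₙ/F₀)^(1/n).

1. Separate the genes from the site, which matters most. Build a parS test plasmid without parAB or any killing system. Supply each whole operon from a compatible low-copy vector.
2. Establish the window with wild type and empty vector. Adjust expression until wild type fully stabilizes the test plasmid, since native protein levels may not suffice.
3. Select only for the supply vector and calculate L. Sample unstable alleles early, because 5% loss halves F in about fourteen generations.
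4. Report L(mutant)/L(wild type) beside the partition-free ceiling. Plot loss against wild-type activity divided by mutant activity.
5. Confirm similar protein levels and copy numbers, and intact DNA binding, ParA binding and self-association. Fewer, brighter plasmid foci at unchanged copy number independently indicate clustering.
6. Report the original measurements too. They show what the natural plasmid tolerates, while the new ones rank alleles under sensitized conditions. Neither fixes a minimum activity in cells.

Effects of a few-fold can become hundreds-fold, although the reason is unsettled. The evidence comes from a few mini-F alleles, so compare both layouts to see whether it holds in Lactococcus.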